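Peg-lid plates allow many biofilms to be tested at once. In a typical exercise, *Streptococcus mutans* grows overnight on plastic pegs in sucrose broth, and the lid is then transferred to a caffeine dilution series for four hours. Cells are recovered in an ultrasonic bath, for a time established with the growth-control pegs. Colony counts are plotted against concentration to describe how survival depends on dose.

Such a curve assumes equal dispersal at every dose. Caffeine, however, can reinforce a biofilm within hours, apparently by inducing a lectin that anchors cells to existing matrix. Unbroken aggregates would then be misread as lost viability. Before the assay, sonicate replicate lids for increasing times and examine each dose under the microscope. Process the whole plate for the shortest time that brings the most resistant dose to single cells and pairs, checking that controls lose no viability. The dose dependence is uncertain, so the highest concentration need not be the toughest.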